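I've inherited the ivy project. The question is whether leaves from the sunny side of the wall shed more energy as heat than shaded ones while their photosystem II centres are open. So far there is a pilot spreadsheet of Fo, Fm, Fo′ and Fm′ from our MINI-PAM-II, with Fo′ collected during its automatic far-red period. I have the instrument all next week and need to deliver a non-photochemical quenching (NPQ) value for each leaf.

My answer will rest on the narrow gap between Fo and Fo′, and only one of those is read with far-red on. On this model, the built-in far-red can nudge up the measuring light. If quenching lowered the signal by 4% and the beam gained 2%, I would lose about half the effect without noticing.

So calibration comes first. I'll switch far-red on and off over an inert fluorescent standard, using the ivy settings, to get g = on/off. Ivy can't be the standard because far-red changes how many centres are closed. A non-fluorescent blank will reveal any additive offset.

Then I'll dark-adapt each leaf, take Fo and Fm, and apply several intensities of red light, which avoids chloroplast movement. Each step ends with about ten seconds of far-red for Fo′, followed by F′ just before a saturating pulse and Fm′ within it. I'll keep pulsing every 30 seconds for five minutes of recovery.

In the spreadsheet, anything read under far-red gets divided by g, unless the standard showed no change. After that, a constant photosystem I contribution comes off every reading, since leaving it in also shrinks NPQ. I don't know its size for ivy in our detection band, so I'll try 20%, 30% and 40% of Fo.

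Now I can use NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1. Dropping Fm/Fo would make healthy leaves come out at least fivefold too low. I mustn't substitute an Fo′ computed from Fm′, which presumes equal quenching in both states.

Could NPQ relax while centres reopen? Yes, so I'll also regress Fm/F′ − 1 on NPQclosed, whose readings fall within a second of each other. Only almost fully and equally open points qualify, which excludes actinic light. Each leaf gets its own fit because photoinhibition and state transitions can move intercepts. I want a slope matching my NPQopen/NPQclosed and an intercept near Fm/Fo − 1 before comparing sun with shade.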